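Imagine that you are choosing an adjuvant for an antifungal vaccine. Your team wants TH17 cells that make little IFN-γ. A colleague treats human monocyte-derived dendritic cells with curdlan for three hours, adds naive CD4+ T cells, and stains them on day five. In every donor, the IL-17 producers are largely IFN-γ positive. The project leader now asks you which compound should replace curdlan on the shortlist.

Before you shop for a replacement, ask whether curdlan has had a fair test. After sensing it through dectin-1, dendritic cells need many hours to build the machinery that activates TGF-β, a brake on IFN-γ. These T cells probably set off without that brake. More donors won't help, because each would go through the same schedule.

So split each donor's dendritic cells. Leave some unstimulated, prime some for three hours, and prime others for forty-eight. Add naive T cells one to one, wait five days, and restimulate. Count all IL-17+ cells, then divide the double positives by that count. The longer wait can turn a large majority into a small minority.

Next, test the explanation. Active TGF-β1 at 20 ng/ml should lower that fraction in the short arm, and blocking TGF-β receptor II with 5 µg/ml antibody should raise it in the long arm. The evidence for this timing is narrow, so track active TGF-β with reporter cells too.

If those predictions hold, curdlan stays on your shortlist, although its behavior in vivo still needs testing.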